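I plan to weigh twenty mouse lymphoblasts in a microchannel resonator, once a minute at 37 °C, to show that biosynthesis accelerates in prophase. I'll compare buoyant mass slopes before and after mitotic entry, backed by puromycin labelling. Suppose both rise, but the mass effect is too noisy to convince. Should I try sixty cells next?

Before adding cells, consider that you are naming a total after one ingredient. A balance counts everything that arrives, so the named ingredient gets too much credit. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although other polysaccharides come down with it.

Your total is mass gain, and your ingredient is new macromolecules. Cells also swell on entering mitosis, and solutes accompanying the water, possibly ions, can register as mass. Sixty cells might give you a precise overestimate.

Swelling can produce the rise even when protein synthesis increases too, so spend the next runs on vehicle versus EIPA, a sodium–proton exchange inhibitor. Start at 10 µM, one to four hours before mitosis, and leave it in. Verify that swelling is suppressed and G2 growth preserved, then compare mitotic-to-G2 rate ratios. Repeat your labelling in both conditions. If translation falls, the test can't separate the contributions. If it holds while the extra mass gain vanishes, report that gain as swelling-associated.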